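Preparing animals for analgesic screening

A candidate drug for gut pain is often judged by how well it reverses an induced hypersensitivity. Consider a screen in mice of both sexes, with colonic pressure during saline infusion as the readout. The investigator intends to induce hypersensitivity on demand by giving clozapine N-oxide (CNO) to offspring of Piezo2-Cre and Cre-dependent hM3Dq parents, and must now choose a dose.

No safe, effective dose is established for females of this cross. Doses that males tolerate cause respiratory distress or death, and neither steep reductions nor intrathecal delivery has opened a usable window. Instead, confine the receptor to colonic afferents. Inject retrograde AAV carrying Cre-dependent hM3Dq into the colon wall of Piezo2-Cre mice lacking the hM3Dq allele, wait two months, and give 2 mg/kg CNO intraperitoneally. Because the evidence is limited, pilot the preparation while monitoring breathing. Include males as positive controls, since females may develop no hypersensitivity for the analgesic to reverse.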